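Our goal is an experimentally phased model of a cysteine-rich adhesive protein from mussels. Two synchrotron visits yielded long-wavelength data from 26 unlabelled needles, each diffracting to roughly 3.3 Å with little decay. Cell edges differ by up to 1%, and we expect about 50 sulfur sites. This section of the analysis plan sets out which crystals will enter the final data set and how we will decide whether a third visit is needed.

Both decisions will wait until every needle has been merged in phenix.scale_and_merge. Its local scaling and anomalous weighting protect sulfur differences of about 1%, which errors left by conventional scaling can swamp. Selecting crystals after a routine merge could thus discard good data.

1. Index all sweeps consistently and supply them unmerged, with Friedel mates apart. If lengths vary widely, reduce minimum_datafile_fraction to 0.05, or further if needed to admit the shortest.
2. Group the cells with BLEND, but merge each group in Phenix, since BLEND's synthesis mode calls AIMLESS.
3. Compare the groups with the complete merge using phenix.anomalous_signal and SHELXC. Retain everything unless a subset is clearly better or a crystal is truly non-isomorphous.
4. Aim for a half-set anomalous correlation of roughly 0.6, multiplicity in the hundreds with mates separate, and overall I/σ well over 100. These guides rest on limited evidence, so a SHELXD search followed by density modification will be the real test.
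5. If the signal still falls short, book the visit and measure good crystals over many low-dose turns.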